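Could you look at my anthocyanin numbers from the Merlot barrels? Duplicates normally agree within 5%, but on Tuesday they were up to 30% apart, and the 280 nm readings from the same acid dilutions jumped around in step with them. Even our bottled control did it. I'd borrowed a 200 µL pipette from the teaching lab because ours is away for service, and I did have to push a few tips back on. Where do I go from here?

The borrowed pipette is almost certainly the cause, most likely because the tips weren't sealing. When 280 and 520 nm move together, even in the control, the amount of wine going into each dilution is varying.

Check it by weighing ten deliveries of water at the volume you used. At 200 µL, expect about 200 mg, within 2 mg or so. Also hold a filled tip upright for twenty seconds and watch for a drip. Try Tuesday's tips first, then ones made for that pipette. If the right tips cure it, carry on with those. If not, the seal or tip cone is probably damaged, so borrow another and check it the same way. Failing that, weigh the wine into each tube, taking its density as 0.99 g/mL.

Then make fresh dilutions, starting with five of the bottled control. Pre-wet each tip, since wine tends to drip, and keep your usual wait in acid. Once those agree within 5% and match the control's usual value, rerun the barrels. If they still scatter with a proven pipette, check the acid dispensing and mixing.

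Flag Tuesday's numbers as invalid, since averaging or rereading those tubes won't rescue them. Retained wine is fine if it was kept full, cold and dark. Otherwise resample, as a few days hardly matters in barrel.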